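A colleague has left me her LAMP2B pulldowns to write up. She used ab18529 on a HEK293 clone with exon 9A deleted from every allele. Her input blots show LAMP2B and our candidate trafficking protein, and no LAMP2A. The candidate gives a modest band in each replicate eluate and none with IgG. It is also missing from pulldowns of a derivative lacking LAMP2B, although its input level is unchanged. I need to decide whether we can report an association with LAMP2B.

Dismissing this band because of the antibody would throw away a sound result. Ab18529 causes trouble in lysates containing LAMP2A, since it can precipitate a substantial amount of that isoform together with partners such as CD63 and Alix. With wild-type cells, I would blot the eluate for LAMP2A and move to a knockout before believing a weak hit.

These cells already lack exon 9A, and the inputs confirm that the protein is gone. There is no LAMP2A to carry the candidate onto the beads. A parallel anti-LAMP2A pulldown would add nothing.

I can therefore read the experiment in the ordinary way. The band repeats, IgG does not recover it, and it disappears when LAMP2B is removed even though the candidate is still expressed.

I will assemble the input, IgG and eluate panels, give the genotype and antibody in the methods, and state that the candidate co-precipitates with LAMP2B in this clone. As with any pulldown from lysate, I will leave open whether the contact is direct.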